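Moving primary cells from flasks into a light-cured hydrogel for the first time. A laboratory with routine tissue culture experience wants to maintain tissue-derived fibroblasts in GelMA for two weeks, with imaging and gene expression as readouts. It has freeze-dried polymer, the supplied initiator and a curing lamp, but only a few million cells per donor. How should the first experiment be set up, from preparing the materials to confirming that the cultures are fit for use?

Start with a small, single-donor pilot using 5% GelMA and two million cells/mL in 30 µL discs, 0.5 to 1 mm thick. Twenty-four gels need about 1.7 million cells, including pipetting losses. Freeze the remainder at low passage.

- Match the initiator to the lamp. LAP works at 365 or 405 nm, typically at 0.1%. Irgacure 2959 needs UV, usually 365 nm, at about 0.5% with longer exposures.
- Dissolve the polymer in PBS containing initiator at 40 to 50 °C, protected from light. Sterile-filter while warm and hold at 37 °C.
- Establish the cure without cells. For LAP, try 15, 30 and 60 seconds at about 10 mW/cm², keeping the lamp distance fixed. Choose the shortest exposure that gives intact gels after a night at 37 °C, since uncured GelMA also sets when cool.
- Harvest subconfluent cells at over 90% viability. Remove the supernatant thoroughly and resuspend in warm precursor without making bubbles. Cast in silicone molds in small batches, remixing because cells settle.
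- Cure, rinse and transfer to untreated plates with the usual medium. Change it after an hour, then every two to three days.

Allocate three gels each to live/dead staining on days 1, 7 and 14, three to phalloidin and DAPI, and twelve to RNA across two time points. Test extraction early, pooling two gels per sample and homogenizing in TRIzol before column cleanup, because gel fragments clog columns. Move gels to fresh wells before assays to exclude cells growing on the plastic.

The cultures are fit for use if viability is around 80% or better, including the center, cells spread within the gel by about day seven, and the discs last two weeks and yield clean RNA with stable reference genes.

If cells remain alive but round, shorten the cure or try 4% GelMA. If many die early, curing radicals may be responsible, so reduce the initiator or light. Should that fail, try 5 mM neutralized N-acetylcysteine for two hours, washed out before harvest, comparing viability and your target genes with untreated cells because it may not suit your fibroblasts. If gels shrink or dissolve, move to 7%. Once it works, keep the same polymer lot for every donor.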